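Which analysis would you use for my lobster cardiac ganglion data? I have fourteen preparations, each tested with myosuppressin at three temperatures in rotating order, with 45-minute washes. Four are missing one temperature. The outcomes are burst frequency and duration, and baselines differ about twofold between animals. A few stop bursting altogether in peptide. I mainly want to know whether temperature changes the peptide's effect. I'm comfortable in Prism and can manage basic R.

I'd use a linear mixed model on the log response ratio, with temperature as a categorical fixed effect and preparation as a random effect. The ratio handles your twofold baseline differences, and the model keeps the four incomplete preparations.

For each application, calculate ln(peptide/baseline), using the baseline immediately beforehand at that temperature. Use consistent windows, such as the last two minutes of each condition, and analyze frequency and duration separately. In R, load lmerTest and emmeans, make temp and prep factors, and fit m <- lmer(logratio ~ temp + order + (1|prep), data = d), where order is the application number. Then anova(m) tests whether temperature changes the peptide's proportional effect, and emmeans(m, pairwise ~ temp) gives Tukey-adjusted comparisons. Check the residuals and back-transform the estimates to percent changes with 95% confidence intervals.

The preparations that stop need separate handling, because zero has no logarithm and dropping them removes your strongest responses. For frequency, I'd therefore make the unlogged ratio the primary outcome in the same model, with silence counted as zero, and use the log version as a check among those still bursting. Don't add a small constant, since the result will depend on which you choose. Duration is undefined during silence, so leave it missing and state that the result applies only to bursting ganglia. Report how many stopped at each temperature, as a few events won't support a logistic model.

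Prism's mixed-effects option under repeated-measures one-way ANOVA will do nearly the same job, without the order term. If the zeros badly distort the frequency residuals, check your conclusion with a Friedman test on the ten complete preparations.

Plot each preparation as a connected line across temperatures, and show raw baselines too, since the same absolute drop becomes a different percentage when temperature shifts the baseline. Also check why those four temperatures are missing. Technical losses are fine, but ganglia that failed when warmed could bias that estimate.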